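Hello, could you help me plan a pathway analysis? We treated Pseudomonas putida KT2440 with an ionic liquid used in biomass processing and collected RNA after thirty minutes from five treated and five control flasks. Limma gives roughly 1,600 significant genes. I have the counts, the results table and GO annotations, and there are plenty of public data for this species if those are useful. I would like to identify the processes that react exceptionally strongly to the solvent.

The most important step is to judge each gene against its usual variability across conditions, its transcriptional plasticity (TP). Ranking on raw log2 fold change (LFC) rewards habitual responders, such as stress genes, and hides constrained metabolic and essential pathways.

Start by estimating TP.

1. Gather counts for several hundred P. putida samples covering diverse conditions. Your ten flasks cannot substitute, and shrinkage or Wald statistics only address replicate noise.
2. Remove genes under 150 bp, normalize by trimmed mean of M-values, and calculate RPKM.
3. Discard genes unexpressed in over 1% of samples or in the bottom 1% of Shannon diversity across samples. Discard samples with over 5% of genes unexpressed.
4. Calculate each gene's mean and standard deviation of log2(RPKM + 1).
5. Fit standard deviation against mean by LOESS (span 0.7, degree 1). TP equals the residual plus the average fitted value.

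Next, adjust your contrast.

6. Retain genes with a TP value and adjusted P < 0.05. Confirm that TP and |LFC| have a positive Spearman correlation.
7. Fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1), separately for induced and repressed genes.
8. Calculate sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value.
9. Sort these scores from highest to lowest and run preranked enrichment. Repeat with the same genes' raw LFC, labeling pathways gained, lost or consistent at adjusted P < 0.1.

Absolute scores should now be nearly uncorrelated with TP. If they are not, revisit the span. Known regulons should score more uniformly, with gained pathways tending toward low TP and lost ones toward high TP. Expect most original hits to persist. Lost pathways may still respond, just within their usual range.

Skip the adjustment if the public samples lack diversity, too few genes survive for a stable fit, or the initial correlation is absent. Pathway-level evidence is thin, and an advantage over Wald ranking is untested, so also report a test-statistic ranking and confirm new hits independently.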